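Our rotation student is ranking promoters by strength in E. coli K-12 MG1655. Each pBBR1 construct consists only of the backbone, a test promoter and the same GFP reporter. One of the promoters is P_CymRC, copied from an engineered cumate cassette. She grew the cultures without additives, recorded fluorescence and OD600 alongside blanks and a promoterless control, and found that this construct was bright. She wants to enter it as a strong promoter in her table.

Normalize and rank it like the others. Divide blank-corrected fluorescence by blank-corrected OD600 at a matched growth stage, then subtract the promoterless value.

Brightness without cumate would raise concern in a circuit containing CymR^AM, whose S110G and A171V substitutions increase leak and are best reverted when tight control matters. Her plasmid contains no cymR gene, and MG1655 supplies none. With no repressor present, the promoter is expected to be on. Her reading is right, and she can record the value as its unrepressed strength under these conditions.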